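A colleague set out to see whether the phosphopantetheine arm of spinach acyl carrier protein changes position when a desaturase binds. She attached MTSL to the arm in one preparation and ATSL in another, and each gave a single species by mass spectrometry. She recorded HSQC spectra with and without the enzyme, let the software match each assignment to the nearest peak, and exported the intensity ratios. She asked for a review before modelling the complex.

The reference needs attention first. ATSL can trap a flexible arm in two slowly exchanging states, which mass spectrometry cannot distinguish. The software would then pick a peak holding about half the signal, exaggerating the distance. This behaviour is not known to be general, so she should compare against holo spectra and look for doubling. The better reference comes from her own MTSL tubes. After completing the paramagnetic measurements, she should add fivefold excess ascorbic acid, incubate for two hours at 25 °C, check the pH, and record again once peak recovery levels off.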